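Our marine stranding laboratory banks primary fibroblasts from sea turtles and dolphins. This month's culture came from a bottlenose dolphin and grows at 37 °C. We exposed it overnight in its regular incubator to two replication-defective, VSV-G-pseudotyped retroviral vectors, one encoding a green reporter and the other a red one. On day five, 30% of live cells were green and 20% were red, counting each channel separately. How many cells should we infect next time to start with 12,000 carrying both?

Begin with what makes a cell fluorescent. A particle must enter, copy its RNA into DNA, integrate and express its reporter. The measured fraction reflects all of these steps under the conditions of infection.

For turtle cells kept near 26 °C, infecting at the growth temperature depresses that fraction, perhaps because the vector's enzymes are suited to mammals. One would then infect at 37 °C for 12–20 hours and cool the cells again before measuring. These dolphin cells, however, spent the whole infection at 37 °C. Their growth temperature already suits the vector, so the ordinary calculation applies.

Let g and r be the probabilities of receiving the green and red vectors. If the events are independent, the probability of both is gr = 0.30 × 0.20 = 0.06. Among N cells, you expect 0.06N double positives, giving N = 12,000/0.06 = 200,000.

Infect that many, plus a margin for handling losses, with the same incubator, cell density and dose per cell. You can check independence by counting double positives in your existing data.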